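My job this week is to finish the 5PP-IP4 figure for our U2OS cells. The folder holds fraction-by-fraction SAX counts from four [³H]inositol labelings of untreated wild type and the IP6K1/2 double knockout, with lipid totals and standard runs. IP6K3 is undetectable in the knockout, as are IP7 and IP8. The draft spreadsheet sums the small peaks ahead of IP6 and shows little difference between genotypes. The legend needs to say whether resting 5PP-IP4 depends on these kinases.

It would be easy to write that the signal is mostly contaminant, given how quickly pyrophosphates turn over. But a steady sum could conceal two opposing changes. The earlier minor peak, I(2,3,4,5,6)P5 or its mirror image I(1,2,4,5,6)P5, can grow in a knockout while the 5PP-IP4 peak loses most of its counts.

So I'll return to the individual fractions, set two windows from the standards, and plot each peak separately. If they overlap, I need finer fractions. For each labeling, I'll divide the later peak by the lipid total and take knockout over wild type. That gives R, and 1 − R estimates the share that depends on IP6Ks.

I shouldn't expect R to reach zero. With IP6K3, IP7 and IP8 all undetectable, leftover counts are no reason to doubt the editing. They might be another IP5 isomer, but that is unproven, so the legend will say "unidentified." It will also say that my estimate is too low if this material increases in the knockout. U2OS could show a modest fall, and only the reintegration will tell me.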